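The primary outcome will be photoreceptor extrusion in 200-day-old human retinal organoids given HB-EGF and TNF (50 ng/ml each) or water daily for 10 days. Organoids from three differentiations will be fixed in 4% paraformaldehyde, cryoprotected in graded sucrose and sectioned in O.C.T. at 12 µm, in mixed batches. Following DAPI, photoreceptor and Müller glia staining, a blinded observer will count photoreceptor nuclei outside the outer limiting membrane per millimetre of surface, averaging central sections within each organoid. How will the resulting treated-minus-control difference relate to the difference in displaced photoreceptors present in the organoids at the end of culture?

The treated-minus-control difference should track the real difference in displaced photoreceptors at the end of culture, in both direction and approximate relative size. It will be expressed as nuclei per millimetre of sectioned surface, so it is a sampled density of cells still attached to the organoid.

Freezing and cutting can tear an edge or drag a few nuclei, but the tissue is cross-linked before either step, which fixes cells in position, and graded sucrose limits ice damage. Both groups are processed in mixed batches and counted blind, so occasional artefacts add a similar background that largely cancels on subtraction. To create a false effect, processing would have to move whole photoreceptor nuclei across the outer limiting membrane of fixed tissue, repeatedly and mainly in treated organoids. That is implausible, and mechanical damage would generally appear as recognizable tears or folds.

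We will report the difference with its confidence interval, using organoid means and accounting for differentiation. A consistent excess in treated organoids will be read as extrusion induced by HB-EGF and TNF during culture.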